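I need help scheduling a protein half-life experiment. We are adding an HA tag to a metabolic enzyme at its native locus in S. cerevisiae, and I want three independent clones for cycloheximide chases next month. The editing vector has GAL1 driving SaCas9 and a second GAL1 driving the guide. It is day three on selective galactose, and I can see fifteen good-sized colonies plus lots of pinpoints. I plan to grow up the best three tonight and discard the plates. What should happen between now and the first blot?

Keep those plates, because your tagged clones are more likely to be among the pinpoints. A vector with two GAL1 promoters can recombine between them, apparently shedding editing function while preserving the marker. Such cells race ahead, while those that express SaCas9 and repair the cut lag even if the tag is benign. Your best three could leave you with nothing to detect on the blot.

1. Confirm both promoter copies on the map, since this plan depends on them.

2. Return the plates to 30°C until day four or five. If they are crowded, repeat with a thinner plating so that size means something.

3. Pick twelve small colonies that stand well apart, and log their size before you restreak. This choice matters more than anything else in the schedule.

4. Run PCR with primers beyond both homology arms, using a gel that resolves the added tag. Unless you already know this vector, include several large colonies. Support for the size rule comes from only a few related plasmids, and this will show how well it fits yours.

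5. Use the positive fraction among the small colonies, p, to budget further screening. For a 95% chance of at least one more positive, test n = ln(0.05)/ln(1 − p), rounded up. If p were 0.25, that would be eleven. You need three clones, so continue until you have them.

6. Sequence only the clean positives, checking the junctions and reading frame.

7. Cure the plasmid and grow each clone beside the untagged parent. The slowness should disappear. If it persists, suspect a petite mutation or a tag that harms the cell, either of which could distort the half-life.

8. Confirm the HA signal on a pilot blot, and then start the chases.

Waiting for the small colonies adds a day or two, far less than repeating the transformation.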